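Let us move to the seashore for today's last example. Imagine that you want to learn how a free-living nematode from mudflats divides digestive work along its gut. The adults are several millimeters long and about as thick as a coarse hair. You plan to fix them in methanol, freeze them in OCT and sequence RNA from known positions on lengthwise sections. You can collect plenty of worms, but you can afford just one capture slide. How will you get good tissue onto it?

Begin with the plan of re-embedding each frozen specimen onto flattened OCT on the cryostat chuck. Your instinct will be to align the original block and assume that the worm lies parallel to its face. That can give data, but a blade cuts a plane, and a thread with the slightest slope soon leaves that plane.

In methanol-fixed posterior pieces of the female filarial worm Brugia malayi, re-embedding makes intact longitudinal sections easier to get, probably by correcting that slope. We have this from people's experience of cutting them, not from counted sections. The RNA integrity number in that tissue stays about the same. For our mudflat species the benefit is unknown, and with one slide at stake, we will spend some spare worms first.

Here is the preparation. Wash the animals three times in PBS and fix them in 100% methanol at -20 °C for 5 minutes. Give them a brief hematoxylin stain, or you will struggle to see them in the block. Put a length of about 5 mm in a mold, cover it with OCT, freeze it immediately and store it at -80 °C.

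Next comes the transfer, for which I can offer a sensible but untested approach. Shave a bed of OCT flat with the blade, and then touch neither the head angle nor the chuck rotation. Trim away the specimen's old OCT, lay it on the bed, cover it and freeze it. Cut at 8 µm. A worm 150 µm wide gives fewer than 20 sections, so stay alert, and never overlap their OCT on the slide.

Have one person cut a few matched spares each way, alternating between original and re-embedded blocks. Count the intact full-length sections. Compare RNA integrity in duplicate, pooling sections from 2-3 pieces for each extraction. If both kinds tear, look at fixation and cutting temperature. Stay with the original blocks if the transfer gains nothing or damages RNA. The result you are looking for is more whole sections with similar RNA integrity, and on seeing it, re-embed the worms for your slide.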